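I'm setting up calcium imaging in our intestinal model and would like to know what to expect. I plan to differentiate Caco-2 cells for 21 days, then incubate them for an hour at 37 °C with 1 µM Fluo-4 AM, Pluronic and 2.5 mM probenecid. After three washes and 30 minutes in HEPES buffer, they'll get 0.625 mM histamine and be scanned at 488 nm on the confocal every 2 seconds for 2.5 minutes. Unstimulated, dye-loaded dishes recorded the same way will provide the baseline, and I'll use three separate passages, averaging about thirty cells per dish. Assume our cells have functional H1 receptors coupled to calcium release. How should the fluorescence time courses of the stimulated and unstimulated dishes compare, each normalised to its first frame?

Stimulated dishes should rise clearly above 1 within seconds to tens of seconds, then decline towards baseline or a lower plateau. Unstimulated dishes should stay near 1, perhaps drifting slightly.

Your histamine dose should strongly activate H1 receptors, releasing stored calcium through IP₃. Cells will respond unevenly, so averaging thirty will broaden the peak.

Could fluorescence simply accumulate through continued dye hydrolysis or laser exposure? The washes and 30-minute rest leave little dye still to convert, and roughly 75 scans at ordinary power should cause only minor drift. Your unstimulated dishes share that loading and illumination, so the extra rise in stimulated dishes can be read as the histamine response.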